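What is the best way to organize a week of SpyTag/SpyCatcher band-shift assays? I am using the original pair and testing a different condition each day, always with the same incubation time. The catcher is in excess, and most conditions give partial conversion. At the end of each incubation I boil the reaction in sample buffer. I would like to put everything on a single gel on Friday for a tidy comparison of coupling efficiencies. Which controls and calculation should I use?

**Best answer:** Run a fresh gel every day, or do all the reactions on Friday, timed to end together. Boiled SDS samples can apparently keep forming conjugate, possibly because some SpyCatcher refolds. Monday's condition could win just by sitting longest, and reboiling will not reverse that.

Get the gel ready beforehand. When time is up, add SDS buffer, heat at 95 °C for five minutes, and run immediately. Include the same unreacted reference on every gel at equal loading. Efficiency is 1 − U/U0, with U the unshifted tagged band and U0 the reference band.

The evidence here is sparse, so test storage if you need it. Run one partial reaction both fresh and after your longest wait, including any thawing. Do likewise with a mixture of separately denatured partners. You need agreement within replicate variation and negligible conjugate in the mixture. Until then, stored values are upper bounds.

This should matter little for finished reactions, or if free catcher was fully removed before boiling. Other variants need their own check.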